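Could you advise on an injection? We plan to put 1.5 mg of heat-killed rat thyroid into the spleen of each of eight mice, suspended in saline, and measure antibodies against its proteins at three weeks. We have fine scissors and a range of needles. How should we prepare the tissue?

You will be cutting an organised tissue to fit a needle, and smaller pieces have proportionally more injured surface. That matters when the structures inside must go on living. It is probably why live mouse thyroid minced to 0.2 mm can vanish from the spleen while 0.7 mm pieces persist. Labs differ on this, so anyone grafting live tissue should check both sizes.

Your tissue, however, is dead before it goes in. You need its proteins delivered, and there are no living follicles to protect. Mince it finely in the usual way, until it passes easily through your needle. Mix the suspension just before loading, and give every mouse the same 1.5 mg.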